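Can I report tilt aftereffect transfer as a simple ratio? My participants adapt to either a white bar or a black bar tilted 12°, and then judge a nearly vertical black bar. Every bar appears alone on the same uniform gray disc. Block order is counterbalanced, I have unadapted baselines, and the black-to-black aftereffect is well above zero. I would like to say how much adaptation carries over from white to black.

Your adaptors and test all share one gray disc, so the ratio is fine. It misleads when the background changes along with the stimulus class, as when an illusory contour made from offset lines precedes a bar on blank gray. That mismatch weakens only the numerator, and calls for similar lines behind the test. Your design has no such change.

Fit each participant's psychometric curves and subtract baseline apparent vertical from each adapted value. Then divide the white-to-black shift by the black-to-black shift, and report both shifts and the ratio with confidence intervals.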